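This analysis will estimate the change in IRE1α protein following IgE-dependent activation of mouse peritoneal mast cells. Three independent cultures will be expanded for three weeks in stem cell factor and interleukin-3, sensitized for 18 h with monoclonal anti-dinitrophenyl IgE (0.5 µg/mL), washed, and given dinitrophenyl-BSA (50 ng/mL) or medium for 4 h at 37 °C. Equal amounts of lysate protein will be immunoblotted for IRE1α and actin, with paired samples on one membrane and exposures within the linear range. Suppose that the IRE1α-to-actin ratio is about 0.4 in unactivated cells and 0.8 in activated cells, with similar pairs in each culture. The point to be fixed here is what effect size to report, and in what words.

Each blot ratio is in arbitrary units that depend on the antibodies and exposure, so the difference of 0.4 has no meaning outside that membrane. The useful quantity is the activated ratio divided by the unactivated ratio from the same culture, here 0.8/0.4, or about 2.

Activated mast cells release granule protein, so an equal mass of their lysate may represent somewhat more cells. This would raise the IRE1α and actin signals together, however, and cancels in the ratio when both bands are in the linear range. Both arms also share the same expansion, IgE sensitization and washing, leaving antigen as the difference between them. Four hours is enough time for a protein to accumulate to this extent.

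The fold change will be calculated separately for each culture, with the culture as the unit of replication. All three values will be shown, along with their geometric mean and a 95% confidence interval calculated from the log fold changes and transformed back. Similar pairs support a reproducible increase, although three cultures justify only an approximate magnitude. The wording will refer to protein abundance, since that is what the blot measures.

The result will be reported as follows: "IgE-dependent activation for 4 h increased IRE1α protein, normalized to actin, approximately twofold (an increase of about 100%) relative to sensitized, unactivated peritoneal mast cells in three independent cultures."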